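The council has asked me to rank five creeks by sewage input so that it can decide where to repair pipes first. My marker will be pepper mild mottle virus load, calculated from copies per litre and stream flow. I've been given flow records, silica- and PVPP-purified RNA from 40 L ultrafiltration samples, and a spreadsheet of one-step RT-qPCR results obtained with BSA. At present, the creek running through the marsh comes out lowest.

That marsh creek might simply carry the most humic inhibitor through cleanup, and BSA wouldn't necessarily rescue it. Before ranking, I need to repeat the plates, standards included, with 25 ng/µL of T4 gene 32 protein on top of 400 ng/µL non-acetylated BSA. Where BSA hardly moves the Ct, this addition can uncover tens of times more signal, enough to reorder my list. Others have had mixed success, so I'll spike marker RNA into each extract and water under both recipes, allowing for native copies. I'll calculate loads once the delays are within about two cycles.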